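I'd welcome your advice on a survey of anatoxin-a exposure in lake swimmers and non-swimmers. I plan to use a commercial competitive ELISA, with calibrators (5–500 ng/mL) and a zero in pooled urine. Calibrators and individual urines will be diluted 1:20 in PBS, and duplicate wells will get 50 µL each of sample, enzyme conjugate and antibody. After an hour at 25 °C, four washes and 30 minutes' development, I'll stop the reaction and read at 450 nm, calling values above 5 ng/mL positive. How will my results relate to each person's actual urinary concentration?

At face value, your results should estimate each person's urinary concentration directly. Calibrators and specimens receive the same dilution, so no further correction is needed, and the pooled urine accounts for the average effect of urine on the assay.

The difficulty is how far individuals depart from that average. In a competitive ELISA, anything that weakens conjugate binding lowers the colour and is read as toxin. Urines vary severalfold in strength and contain different dietary and drug metabolites. A 1:20 dilution in PBS should largely even out pH and salt, but need not remove weak cross-reactivity or other interference from compounds far more abundant than the toxin.

That would matter little if you were looking only for large signals. Your cut-off, however, is the lowest calibrator, just 0.25 ng/mL after dilution. Near the top of a competition curve, a small fall in absorbance translates into a substantial apparent concentration, so a modest difference from the pool could carry a toxin-free urine over the line. Duplicate wells would agree, and your pooled zero would give no warning. Non-swimmers will help reveal the background, but it may not cancel between groups if swimmers give more concentrated urine after exercise. If true exposure is uncommon, false positives could make up much of your positive count.

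Before the survey, run a few dozen individual urines from unexposed people, both unspiked and spiked near the cut-off. Set the threshold above the spread of those blanks, check recovery, and record creatinine or specific gravity. Confirm survey positives by LC-MS/MS.

As planned, then, this is a screening assay. High readings are more likely to reflect real toxin, but values near 5 ng/mL cannot be taken as a person's actual concentration, or as evidence of exposure, without that confirmation.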